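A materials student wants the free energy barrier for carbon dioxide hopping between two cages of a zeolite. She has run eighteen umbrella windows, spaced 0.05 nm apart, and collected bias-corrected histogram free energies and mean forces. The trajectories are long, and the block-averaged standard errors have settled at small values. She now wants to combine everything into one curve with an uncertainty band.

**Question 1. If she learns a Gaussian process kernel from these data, should her block errors set the noise?**

She should keep them only for comparison. Residuals also contain kernel mismatch, numerical error and unmodeled correlations. Given too little noise, the fit can shorten its length scale until it follows those residuals, spoiling the barrier. Longer runs reduce sampling error but leave mismatch untouched.

**Question 2. What should she fit instead?**

She should add an unknown σf² to every histogram diagonal entry of the joint covariance, and an unknown σd² to every force diagonal entry. After marginalizing window offsets, she samples these with the length scale and amplitude, using the leave-one-out score plus broad priors on the log parameters. She then averages the predicted profiles.

**Question 3. How can she tell whether it worked?**

She should look for a single mode and a length scale that is not far below 0.05 nm. Noise exceeding her block errors is normal. Evidence across materials is thin, so she should also compare with weighted histogram analysis in well-sampled regions and confirm that dropping windows widens the band.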